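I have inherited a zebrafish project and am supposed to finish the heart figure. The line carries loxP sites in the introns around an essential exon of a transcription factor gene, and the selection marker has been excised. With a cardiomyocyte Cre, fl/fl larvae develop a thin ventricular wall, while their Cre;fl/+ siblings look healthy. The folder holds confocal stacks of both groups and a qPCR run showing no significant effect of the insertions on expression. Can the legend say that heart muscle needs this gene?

What else separates these siblings? The affected fish have two edited copies in every cell. Such an allele can be nearly null without Cre, even with the marker gone, because introns can hold regulatory and processing signals. The qPCR only tells me that a short stretch of RNA exists.

Above all, then, I need fl/fl fish without Cre. I will incross Cre-free carriers, look for a quarter homozygotes, and genotype earlier if they are scarce. I will measure their ventricles alongside stage-matched fl/+, Cre;fl/+ and Cre;fl/fl fish. Before the wall thins, I will stain neighboring sections for RNA and protein, making sure the antibody ignores any duplicate gene's product. RNA without protein would implicate the allele, as would known null defects outside the heart.

If protein and wall are normal, the legend can claim the lineage that a Cre reporter marks. If the wall is partly thinned, Cre gets credit only for the remainder. If it is equally thin, I have a constitutive hypomorph and need a better allele or cardiac rescue to locate the requirement. I do not know how often this happens, so I will let the cross decide.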